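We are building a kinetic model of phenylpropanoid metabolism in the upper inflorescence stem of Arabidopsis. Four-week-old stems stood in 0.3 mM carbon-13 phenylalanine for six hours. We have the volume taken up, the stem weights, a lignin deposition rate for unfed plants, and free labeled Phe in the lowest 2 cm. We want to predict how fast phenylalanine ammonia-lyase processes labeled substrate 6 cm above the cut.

The rate depends on local substrate, so follow the label there. The amount entering is Q = uptake rate × time × feed concentration. Conservation gives:

Upper free label = Q − basal free label − label in products − label elsewhere.

All of Q passes through the lignifying base, which appears to capture and consume Phe. Its consumption seems limited by supply, so feeding raises it and the unfed rate subtracts too little. The last term is unmeasured. The remainder is therefore only a ceiling, potentially a hundredfold too high.

Start instead from the measured basal concentration B. Expect upper labeled Phe of L ≈ B/30 to B/20, although unlabeled Phe, U, stays roughly uniform. Both forms compete for the enzyme, so after converting to the units of Km:

Labeled rate = Vmax × L/(Km + L + U).

Use the upper stem's own Vmax. When L is small, its error passes almost proportionally into the prediction. Basal capture is inferred and the ratio rests on limited evidence, so measure L and U in consecutive 2 cm segments before fitting.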